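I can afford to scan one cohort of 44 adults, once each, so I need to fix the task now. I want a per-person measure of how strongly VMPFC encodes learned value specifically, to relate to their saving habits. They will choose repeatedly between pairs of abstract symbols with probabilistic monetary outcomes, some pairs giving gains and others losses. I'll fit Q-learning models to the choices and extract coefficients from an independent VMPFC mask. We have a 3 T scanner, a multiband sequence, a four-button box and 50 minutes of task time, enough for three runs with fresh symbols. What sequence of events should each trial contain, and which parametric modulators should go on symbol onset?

The aim is a per-person coefficient for learned value specifically, and each person is scanned once. Anything that could imitate value and cannot be reconstructed afterwards has to be measured during the task.

Gain and loss pairs already help to separate signed value from salience. Outcome responses can be separated from symbol responses by jitter, fresh symbols renew learning in each run, and the independent mask avoids circular selection. Signal dropout in VMPFC matters for acquisition but does not determine the trial structure.

Confidence is the harder problem. As people learn, they choose better symbols and become surer of their choices, and they are likely to feel surer with gains than with losses. VMPFC activity can plausibly follow either quantity. A value coefficient could therefore relate to saving because people differ in confidence signalling. The difference between Q-values and response time are only imperfect substitutes for felt certainty, so I need ratings on each trial. These cost time, but extra trials would not remove this ambiguity. Well-learned loss pairs should supply confident choices of low value, helping to separate the two.

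Each trial will show the symbols for 2.5 seconds, during which the choice is made, followed by a jittered gap averaging 2 seconds, a four-button confidence rating lasting 2 seconds, another gap averaging 2 seconds, the outcome for 1 second, and a jittered interval averaging 2.5 seconds. That allows three runs of eighty trials in 48 minutes. Symbol onset will carry signed chosen Q-value, rated confidence and response time, entered together without serial orthogonalisation and scaled consistently across participants. The rating gets its own event, and the outcome carries prediction error. The chosen-value coefficient is the measure to relate to saving.

Before scanning, I will run a behavioural pilot to check that value and confidence are separable in the convolved design. Afterwards, I will check the coefficient's reliability across runs. I am fairly confident that this design gives an interpretable measure, but much less confident of detecting an association, since 44 people can reliably reveal only a fairly large one.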